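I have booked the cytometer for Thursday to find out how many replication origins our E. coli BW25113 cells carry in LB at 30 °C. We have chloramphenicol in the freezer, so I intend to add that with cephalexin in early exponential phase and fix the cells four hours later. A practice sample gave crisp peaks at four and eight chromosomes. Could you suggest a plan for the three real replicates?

Get rifampicin before Thursday. Although chloramphenicol blocks translation quickly, it allows initiation to go on longer, which can inflate the count by around a quarter. The added rounds finish and give equally crisp peaks, so your practice sample provides only an upper bound.

Treat each replicate with 300 µg/ml rifampicin and 36 µg/ml cephalexin together. Incubate for about four hours, confirm that the histogram has stopped changing, and average the chromosome numbers, weighted by cell fraction. Because experience differs among laboratories, check the gap by giving half of one culture chloramphenicol (200 µg/ml) with cephalexin instead.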